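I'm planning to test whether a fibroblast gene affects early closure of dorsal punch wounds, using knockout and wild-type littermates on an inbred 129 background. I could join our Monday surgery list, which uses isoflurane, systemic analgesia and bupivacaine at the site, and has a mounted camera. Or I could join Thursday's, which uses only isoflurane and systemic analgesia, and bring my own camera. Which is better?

Most people would ask about strain differences, which your inbred littermates already rule out. Look instead at how much is done to your controls. A supposedly neutral condition that produces some of the change under study leaves less difference to find. Psychologists meet this when a nature video, intended as the control for inducing detachment, leaves its viewers somewhat detached too.

Monday's injection could do that to your wild types, giving them the slow healing you expect of knockouts. Bupivacaine in the wound bed can delay closure well beyond the nerve block, for days, and level the genotypes. Neither dosing everyone alike nor seeing a normal closure day protects you, so overlapping curves would leave the gene's role unsettled.

Take Thursday, confirm with the vet that pain relief is adequate, and analyse days 0–5 separately. The evidence from different labs is mixed, so check before relying on Monday's regimen: assign both genotypes at random to bupivacaine or saline within the same sessions, and see whether the drug slows wild types and shrinks their lead.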